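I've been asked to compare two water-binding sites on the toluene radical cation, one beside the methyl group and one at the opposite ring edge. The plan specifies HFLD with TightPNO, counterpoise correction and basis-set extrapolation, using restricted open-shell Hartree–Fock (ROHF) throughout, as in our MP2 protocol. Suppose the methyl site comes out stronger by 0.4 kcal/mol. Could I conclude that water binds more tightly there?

Part of this recipe was chosen for another method. A setting earns its reputation alongside the other approximations it is combined with, so the best choice can change when those approximations do.

My borrowed setting is the reference. ROHF does well for these complexes in MP2, but in HFLD it typically misses by about half a kcal/mol, while unrestricted Hartree–Fock (UHF) misses by less than half that. The missing spin polarization may be responsible, though that is unproven. I can't predict the sign or count on cancellation between sites, so I might name the wrong winner.

I would leave that gap uninterpreted for now. Only the dispersion step requires restricted orbitals, so I'll take the counterpoise-corrected reference interaction energy from UHF and add dispersion computed with quasi-restricted orbitals (QROs). Then I'll read ⟨S²⟩ for both complexes and the bare cation. Strong contamination, with a deviation near 0.2 as a rough alarm, would be my reason to compute ROHF and QRO totals too. With so small a gap, I'll also check both sites against DLPNO-CCSD(T) before claiming an order.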